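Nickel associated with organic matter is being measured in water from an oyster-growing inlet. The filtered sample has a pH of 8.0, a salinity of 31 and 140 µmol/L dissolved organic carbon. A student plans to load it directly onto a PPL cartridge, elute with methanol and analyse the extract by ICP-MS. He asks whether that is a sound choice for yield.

Extracted nickel equals extracted carbon times nickel per carbon. For any treatment, therefore, nickel yield ratio = carbon yield ratio × fold change in nickel/carbon.

In fresh river water, acidifying to pH 2 gives roughly 4 × 0.5 = 2, because better retention of protonated ligands outweighs dissociation. From a salinity of about 17 upward, that product is around one or less for nickel.

This inlet's salinity is 31, so the student should proceed at natural pH, subtract a procedural blank, and report nickel extractable by PPL at pH 8.0.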